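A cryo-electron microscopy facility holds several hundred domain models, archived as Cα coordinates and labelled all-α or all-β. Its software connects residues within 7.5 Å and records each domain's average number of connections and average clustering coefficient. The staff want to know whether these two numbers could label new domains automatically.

Clustering counts triangles, and a triangle needs three distances below the cutoff. In helices, residues two and three apart lie within about 5.5 Å, closing triangles with the backbone. In strands, residues two apart span nearly 7 Å. Hence 7.5 Å gives both classes triangles, 5.5 Å favours helices, and 5.0 Å leaves almost none.

So sweep from 5.0 to 8.5 Å, finely between 5 and 6 Å, before judging the two averages. Choose the cutoff on training domains and verify it on held-out families, since support for this narrow window comes from high-resolution crystal structures.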